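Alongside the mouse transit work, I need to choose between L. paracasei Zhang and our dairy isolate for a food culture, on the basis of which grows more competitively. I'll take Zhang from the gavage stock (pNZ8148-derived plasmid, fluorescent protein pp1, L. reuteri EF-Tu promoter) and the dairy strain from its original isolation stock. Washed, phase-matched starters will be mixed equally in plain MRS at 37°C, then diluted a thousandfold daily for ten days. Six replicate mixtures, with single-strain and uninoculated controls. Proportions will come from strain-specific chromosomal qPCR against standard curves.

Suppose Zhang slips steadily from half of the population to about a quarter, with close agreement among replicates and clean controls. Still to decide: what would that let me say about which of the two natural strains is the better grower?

If this experiment picked the wrong strain despite clean controls, the likeliest cause would be the choice of stocks. Zhang from the gavage stock maintains a multicopy plasmid and makes fluorescent protein from a strong constitutive promoter, while the dairy isolate bears neither added cost. Every replicate shares that asymmetry, and the Zhang-only control carries it too.

The burden would not need to be large. A thousandfold dilution allows about ten doublings a day, or 100 overall. Falling from half to a quarter shifts the strain ratio from 1:1 to 1:3, which amounts to about 1.6 fewer doublings, or a disadvantage of roughly 1 to 2%. Such a construct could easily cost a few percent, as a rough estimate, enough to explain the whole decline or conceal a natural advantage for Zhang.

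Plasmid loss in antibiotic-free MRS would not reliably rescue the comparison. Plasmid-free cells would take time to accumulate, and chromosomal qPCR counts them together with carriers. A steady decline fits a retained, mildly costly plasmid as well as it fits an intrinsic difference. A constant qPCR bias, by contrast, would offset the ratio without producing a ten-day trend.

The result would show that labelled Zhang competes slightly less well under these conditions, but would not establish which natural strain is the better grower. Run the competition with the original, untransformed Zhang, which the chromosomal qPCR can already detect. A parallel competition of labelled Zhang against the same dairy isolate would reveal the construct's contribution. Before choosing a food culture, confirm the unmodified strains' ranking in the intended food at its process temperature.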